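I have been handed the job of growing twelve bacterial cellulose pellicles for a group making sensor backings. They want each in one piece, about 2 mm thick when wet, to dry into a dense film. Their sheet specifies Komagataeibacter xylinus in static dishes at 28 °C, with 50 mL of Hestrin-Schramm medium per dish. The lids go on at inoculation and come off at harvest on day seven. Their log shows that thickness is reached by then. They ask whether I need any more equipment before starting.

The request for one piece makes me think about when a culture gives several. That happens when medium is added from above to keep a floating pellicle growing. The pellicle gets heavier, a feed of even 1 mm puts it under, and a separate sheet starts at the surface. For such a job, I would fix stainless mesh with roughly 1 mm openings at the initial liquid level and let the first pellicle grow into it.

Here, though, the lids stay on from inoculation to harvest. Nothing is ever poured over the pellicle, so there is no feed to submerge it. Unfed growth lasts about a week, and their log says that is long enough. Ordinary static culture also gives the denser dried material they want. Mesh would only add a peeling step and cost me some cellulose. I will follow their sheet as written.

First, I will sterilise the medium and dishes, including a couple of spares. I will inoculate one batch of medium, mix it so that every dish starts alike, and dispense 50 mL into each.

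Next, I will fit the lids loosely enough for air exchange and put the dishes on a level shelf at 28 °C. They will stay undisturbed for seven days, and I can look through the lids to follow progress.

On day seven, I will lift out each pellicle, remove cells and medium with the usual dilute alkali wash, and rinse in water until the rinse is neutral. I will measure wet thickness at the centre and at several points near the edge, taking care not to squash the gel, and check for holes or tears.

Last, I will dry the films flat under identical conditions and record their dry mass and thickness. I can tell the group that the equipment we have is enough and that I will start today.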